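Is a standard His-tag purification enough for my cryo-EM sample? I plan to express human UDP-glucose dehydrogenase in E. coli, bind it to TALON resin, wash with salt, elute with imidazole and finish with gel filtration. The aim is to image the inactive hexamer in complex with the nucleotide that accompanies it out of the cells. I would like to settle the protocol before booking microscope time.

**Best answer:** Yes, it is. Made in E. coli, this enzyme carries UDP-4-keto-xylose on about three quarters of its subunits. That inhibitor causes a lag and raises the apparent Km values, so most kinetic, binding and structural projects should remove it on the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Your target, however, is the very complex that borate would take apart. The nucleotide stays bound through high salt and gel filtration and holds the hexamer in its inactive state. Purify as you planned, without borate.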